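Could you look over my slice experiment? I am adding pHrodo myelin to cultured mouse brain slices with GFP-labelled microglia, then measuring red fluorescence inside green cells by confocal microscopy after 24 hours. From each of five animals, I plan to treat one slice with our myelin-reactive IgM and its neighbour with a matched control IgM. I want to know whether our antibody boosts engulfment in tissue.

Add a third slice per animal that receives myelin and vehicle only. Control IgM can drag uptake below baseline, so your antibody could beat it while doing nothing. This has limited support from cell cultures, and your control/vehicle ratio will test it in slices.

Subtract background, calculate antibody/vehicle, antibody/control and control/vehicle for each animal, and derive confidence intervals from their logarithms. Conclude that engulfment rose only when the antibody/vehicle interval is entirely above 1. Then require the same of antibody/control to call the rise specific. Publish all three ratios.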